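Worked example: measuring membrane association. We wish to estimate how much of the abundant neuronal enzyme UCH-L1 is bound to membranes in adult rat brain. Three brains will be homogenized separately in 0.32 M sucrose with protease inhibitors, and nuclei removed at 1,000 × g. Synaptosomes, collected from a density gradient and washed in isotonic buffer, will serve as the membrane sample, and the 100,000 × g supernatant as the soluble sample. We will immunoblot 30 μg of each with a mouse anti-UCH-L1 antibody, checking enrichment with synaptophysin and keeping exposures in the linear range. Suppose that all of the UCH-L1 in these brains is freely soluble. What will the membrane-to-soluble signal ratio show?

Let's follow a freely soluble UCH-L1 molecule through the preparation. If it starts in a cell body, homogenization releases it and it ends up in the 100,000 × g supernatant. If it starts in a nerve terminal, the terminal pinches off and reseals within moments, enclosing it with the surrounding cytoplasm. That sealed bag is a synaptosome.

Our molecule then rides through the gradient inside the bag. The isotonic washes remove protein from the outside while keeping the bag intact, so it stays there until we add sample buffer. It has never bound a membrane, yet it runs in our membrane lane. Synaptophysin enrichment looks excellent, because we really have collected terminals, and linear exposures faithfully measure the trapped enzyme.

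Could this be only a trace? That would require terminals to exclude UCH-L1 or lose nearly all their contents. But cytosol makes up a sizeable share of synaptosomal protein, roughly a fifth to a third. It is also largely neuronal, whereas our soluble sample is diluted by glial protein, and we load 30 μg of each.

We should therefore expect a strong membrane band and a ratio of very roughly 0.2 to 1, despite no binding at all. To measure association, we should lyse the synaptosomes hypotonically, pellet and wash their membranes, and confirm loss of a soluble marker such as lactate dehydrogenase. We then need to scale each signal by its fraction's total protein yield, since equal loading does not give the proportion bound.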